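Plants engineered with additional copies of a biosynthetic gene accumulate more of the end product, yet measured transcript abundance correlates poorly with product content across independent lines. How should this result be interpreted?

The likeliest interpretation is that the enzyme limits the pathway in wild-type plants, but stops being the main limit once it is overexpressed. Control then passes to precursor supply, another enzyme or product turnover, so a line with fivefold more transcript can accumulate as much as one with fiftyfold. The poor correlation does not undermine the gene's role, provided that several independent lines exceed their null segregants.

The next possibility is that the measurements are poorly matched. Transcript abundance is a snapshot, whereas product may accumulate over weeks, and both vary with tissue, age and light. A qPCR assay that detects only the transgene can also miss cosuppression of the native gene. Conversely, primers that detect both copies can hide an active transgene if the native gene is turned down as product builds up. This seems to happen in Arabidopsis overexpressing the thiamin genes THIC and THI1 together, where totals can look normal despite high free thiamin, but would need checking in other pathways. Alternatively, transcript may not predict active enzyme, because translation, targeting, cofactor supply or feedback inhibition limits it. Insertion effects and tissue culture variation are mainly worth considering for isolated outliers.

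Start by plotting product against both total and transgene-specific transcript, including the controls. A rise followed by a plateau supports saturation, although you may need weak expressers to see the rise. Then grow six to ten lines spanning the range in a randomised layout, with about five plants each and null segregants alongside. Harvest at one time of day and split the same frozen powder for RNA, product and enzyme measurements, normalising the qPCR to two validated reference genes. If productive lines have normal totals, assay a native-only untranslated region to test for repression.

If a correlation appears, sampling was probably responsible. If activity follows transcript but product levels off, the limit lies elsewhere. Increased product after precursor feeding then points to supply, while an accumulating intermediate points to a downstream step. If activity does not follow transcript, use an immunoblot to distinguish low protein abundance from inactive enzyme. Should all three be inconclusive, measure breakdown products and conjugates, or follow flux with a labelled precursor.

In the meantime, choose lines by product content and stability across generations. Moderate, single-copy expressers are often best, and further gains will probably require targeting a second step.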